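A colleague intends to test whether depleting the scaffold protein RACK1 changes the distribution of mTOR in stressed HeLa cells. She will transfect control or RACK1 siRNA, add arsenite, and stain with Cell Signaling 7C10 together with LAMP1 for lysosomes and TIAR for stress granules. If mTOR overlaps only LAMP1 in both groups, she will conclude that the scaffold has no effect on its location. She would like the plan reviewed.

Most people would start with one good antibody and two markers, as she does. But in arsenite-stressed HeLa cells, 7C10 reveals late endosomes and lysosomes, and it is a different mTOR antibody that stains granules. A change at the granules could pass unnoticed, and their lack of 7C10 signal would not establish that mTOR is missing.

She should cover each pool in both siRNA groups, on separate coverslips: 7C10 with LAMP1, and a reported granule-staining mTOR antibody, likely Santa Cruz sc-1549-R, with TIAR. I recommend proceeding with that addition.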